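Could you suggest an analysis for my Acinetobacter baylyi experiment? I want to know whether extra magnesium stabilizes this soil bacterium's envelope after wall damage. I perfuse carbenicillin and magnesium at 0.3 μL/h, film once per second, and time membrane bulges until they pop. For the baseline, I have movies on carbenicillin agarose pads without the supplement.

First collect a baseline in your device at 0.3 μL/h, keeping the drug and medium changes identical but omitting the extra magnesium. Flow can detach bulges, which cease growing and survive, so the pad comparison could make magnesium look protective.

Whenever a bulge separates or moves independently, record detachment as a competing outcome. Give its frequency in each condition, and present lifetimes both including and excluding those bulges. The evidence is limited and comes from E. coli, so check whether your longest-lived bulges separate and then plateau in radius.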